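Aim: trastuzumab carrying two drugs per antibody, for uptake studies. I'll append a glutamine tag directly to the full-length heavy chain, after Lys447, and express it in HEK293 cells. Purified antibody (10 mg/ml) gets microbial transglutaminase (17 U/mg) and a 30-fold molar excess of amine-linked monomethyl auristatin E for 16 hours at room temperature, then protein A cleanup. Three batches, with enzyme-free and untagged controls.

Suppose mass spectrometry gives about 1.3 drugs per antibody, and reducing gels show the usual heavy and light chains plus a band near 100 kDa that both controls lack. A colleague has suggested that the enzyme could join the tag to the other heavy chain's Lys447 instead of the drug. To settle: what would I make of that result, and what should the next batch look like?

I first need to ask whether Lys447 is still there. Ordinarily, carboxypeptidases remove most of it during expression, but they need it to be the terminal residue. Appending the tag protects it, leaving a lysine in a flexible, accessible tail right beside the reactive glutamine.

Could it compete with a 30-fold excess of drug? The antibody is about 67 µM, so the drug amine is about 2 mM. The two heavy-chain tails are held close together, and I would roughly estimate an effective lysine concentration in the millimolar range too. Competition is therefore realistic, and each crosslink consumes a glutamine that should have carried drug.

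The gel fits this. A band near 100 kDa that survives reduction and requires both enzyme and tag is what I would expect from two heavy chains joined by an isopeptide bond. Protein A would retain that product. The missing 0.7 drugs per antibody would correspond to roughly 35 to 70% of antibodies being crosslinked, depending on whether two tags or one are consumed, so I would check that the band is correspondingly substantial.

I also wonder about incomplete reaction or hydrolysis of the glutamine to glutamate. Either could lower loading, but neither produces a heavy-chain dimer, and 16 hours with this much enzyme is generous. They are possible minor contributors.

I would read the result as heavy-chain crosslinking in competition with drug attachment, most likely through Lys447 as the colleague suggests, although only peptide mapping or mutation will identify the residue. For the next batch I would delete Lys447, attach a lysine-free tag directly after Gly446, and keep the reaction conditions unchanged, running the old construct alongside. I expect the 100 kDa band to largely disappear and loading to rise to roughly 1.8 to 2. I would confirm monomer content by size exclusion and use that material for the uptake studies.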